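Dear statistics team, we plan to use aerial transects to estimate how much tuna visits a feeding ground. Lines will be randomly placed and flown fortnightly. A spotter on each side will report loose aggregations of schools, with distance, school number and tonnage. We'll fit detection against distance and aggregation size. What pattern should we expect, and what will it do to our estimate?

Dear colleagues, the answer turns on your counting unit, whose edges are a matter of judgement. Whenever neighbours go undistinguished, they appear as one oversized individual. Purified gene-therapy vectors, for instance, stick together, probably by their coat sugars, and optical sizing reports the diameter of the whole huddle.

Your schools need only look as though they belong together. Spotters may report one aggregation at long range where they would report two beside the track. So you may well see fewer, heavier sightings with distance even if distance costs you no fish. Your model would compensate anyway and exaggerate the ground's importance, and its size term won't prevent that.

Please first sum schools and tonnage within equal-width distance bands and plot both. Declining sums would justify a detection function, preferably for single schools. If the sums are level, use a strip transect out to that distance, dividing tonnage by area searched. Call the result a relative index, because submerged fish remain uncounted.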